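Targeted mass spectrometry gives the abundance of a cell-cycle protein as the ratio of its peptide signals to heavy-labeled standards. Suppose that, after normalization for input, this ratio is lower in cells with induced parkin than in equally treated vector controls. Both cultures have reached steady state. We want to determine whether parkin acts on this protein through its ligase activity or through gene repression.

At steady state, abundance equals synthesis rate s divided by removal constant k, so the control gives V = s/k. Let parkin multiply synthesis by a, at most one, and add a cytoplasmic removal constant d. Wild type then gives W = as/(k + d).

A catalytic-cysteine mutation is meant to set d to zero alone, but it can also return a to one. Abundance then returns to V even if d was always zero, and pure repression is scored entirely as degradation.

Now give intact parkin an N-terminal nuclear export signal. Ideally a becomes one while cytoplasmic removal persists at d′, giving N = s/(k + d′). Define R = (V − N)/(V − W).

Pure repression gives R = 0, and pure degradation with unchanged d gives R = 1. Mixed control or incomplete export can give intermediate values. Because export can increase d′, R can exceed one and is not degradation's share.

These assumptions have had little testing. Match parkin levels, verify nuclear depletion and ligase activity, and confirm that mRNA returns to baseline. Measure half-life as well, since nuclear degradation would also give R near zero.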